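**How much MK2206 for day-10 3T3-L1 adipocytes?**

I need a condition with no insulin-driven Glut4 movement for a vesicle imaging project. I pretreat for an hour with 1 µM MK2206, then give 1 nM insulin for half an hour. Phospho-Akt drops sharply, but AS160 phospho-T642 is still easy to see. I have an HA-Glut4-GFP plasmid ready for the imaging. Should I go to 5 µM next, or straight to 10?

Measure surface Glut4 before adding more drug. At 1 µM, translocation may already be gone despite that clear T642 band, and dosing to erase the band invites off-target effects.

Express your reporter at near-endogenous levels, starve for two hours and keep your current timings. Test vehicle and 0.01–10 µM in half-log steps, each with and without insulin. Stain unpermeabilized cells for HA and obtain background-corrected HA/GFP from roughly 50 cells per condition, on at least three occasions.

Divide the insulin-induced increase at each dose by the increase in vehicle. Use the lowest dose that falls within a tolerance you fixed beforehand, say 10%.

Then coexpress modest amounts of MK2206-resistant Akt2-W80A. It should restore the normal insulin dose-response at your chosen dose and have no effect without drug. That shows the block is due to Akt. Its resistance isn't established above 1 µM.

Your blot only confirms that the drug reached Akt. Experience differs between labs, so run blots and staining side by side to see whether they diverge in your hands.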